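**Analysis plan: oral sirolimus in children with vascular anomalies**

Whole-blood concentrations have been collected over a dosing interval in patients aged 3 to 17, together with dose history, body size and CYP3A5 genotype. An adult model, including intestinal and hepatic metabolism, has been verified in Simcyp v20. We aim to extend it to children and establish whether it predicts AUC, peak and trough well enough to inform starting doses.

**Rationale.** Intestinal CYP3A4 ontogeny will be assigned independently of hepatic ontogeny. The software couples Salem (profile 1) to a maturing gut curve and Upreti (profile 2) to no gut ontogeny, so comparing defaults alters both organs. Where gut extraction is extensive, understated intestinal activity can inflate exposure around twofold and lead us to reject a suitable liver function.

**Procedure.**

1. We will select each hepatic profile and record the intestinal settings that appear, repeating this inspection if the software version changes.
2. Both hepatic profiles will be simulated with an identical, manually entered maturing gut curve.
3. That pair will be repeated with a flat gut curve, and then with Upreti's hepatic parameters copied to the intestine. CYP3A5 ontogeny will be the same in all six runs.
4. Hepatic and intestinal abundance, the fraction escaping gut metabolism (Fg) and clearance will be exported by age. Additional enzyme in either organ should reduce AUC, and any exception will prompt a review of the inputs.
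5. Fold error, FE = predicted/observed, will be computed for each AUC, Cmax and trough. For sparsely sampled patients, predicted Cmax will be taken at the observed peak time. Bias is 10^mean(log10 FE). Absolute average fold error is 10^mean(|log10 FE|) and will be rated acceptable up to 2 and good up to 1.25.
6. FE will be regressed on age, and we will select the combination with small errors and a nearly level slope. Should the hepatic ranking depend on the gut curve, we will state that these oral data leave hepatic maturation unidentified.

**Limits.** Upreti in both organs is only a candidate. Its support is confined to a narrow tacrolimus population, and experience elsewhere is mixed, so we will check it against our own observations. Troughs will be reviewed separately because they guide dosing and may be underpredicted even when AUC fits. Intestinal mRNA and protein evidence disagree about expression in young children, so a good fit will not be presented as proof of the biology.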